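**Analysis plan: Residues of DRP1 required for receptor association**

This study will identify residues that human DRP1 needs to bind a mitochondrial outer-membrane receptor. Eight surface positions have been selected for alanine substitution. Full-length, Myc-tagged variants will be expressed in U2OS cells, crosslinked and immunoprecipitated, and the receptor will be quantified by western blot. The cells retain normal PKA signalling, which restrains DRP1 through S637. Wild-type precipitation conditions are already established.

Each substitution will be analysed with S637 intact and with S637A, giving eighteen constructs including both references. Single mutants alone could mislead, because a substitution may suppress binding by increasing inhibitory phosphorylation elsewhere.

Receptor and phospho-S637 signals will be divided by precipitated DRP1. Singles will be scored against wild type and doubles against S637A, whose baseline may differ.

Increased phosphorylation with recovered binding in the double will be classified as probably regulatory. We will call a residue necessary only when binding fails on both backgrounds and misfolding has been excluded.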